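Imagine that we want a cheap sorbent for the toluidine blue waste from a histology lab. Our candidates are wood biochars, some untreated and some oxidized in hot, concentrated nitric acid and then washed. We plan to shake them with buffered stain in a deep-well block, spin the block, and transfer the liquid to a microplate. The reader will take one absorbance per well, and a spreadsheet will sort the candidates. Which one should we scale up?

Your spreadsheet will pick the well with the lowest number, so think about how a well gets a low number. One way is for dye to leave the liquid. Another is for its band to move away from the wavelength you are watching. Biochar treated with concentrated nitric acid can push the toluidine blue band some 35 nm toward the red. Slide a Gaussian band that far, if it is 90 nm wide at half height, and you lose about a third of your signal with all the dye still in the well.

These chars can also turn the liquid brown after repeated washing, and that makes removal look smaller. A blank well takes care of the brown. It cannot put a band back where it was.

So switch the reader to scanning mode, and add some wells. First, shake every candidate in buffer without stain, at the same dose and for the same time as in the screen. Second, spin, draw off liquid free of particles, and confirm its pH. Third, split that liquid, leaving one portion as your blank and giving the other a known concentration of stain from a small volume of stock. This is your most informative well, because it holds no solid to adsorb anything. Fourth, scan both portions, the ordinary test supernatant and stain in fresh buffer, all at equal fill volumes. Finally, subtract the appropriate blanks and overlay the curves.

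Now ask two things. Does every measurable band have the position and shape of the standard? Does the stain you added read back correctly? With two yeses, calculate 100 × (ci − cf)/ci, where ci is the starting concentration and cf is the blank-corrected final one. With any no, take that candidate out of the ranking, and if you still need its uptake, try chromatography validated by spike recovery. Choose what to scale up only from candidates whose readings hold up.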